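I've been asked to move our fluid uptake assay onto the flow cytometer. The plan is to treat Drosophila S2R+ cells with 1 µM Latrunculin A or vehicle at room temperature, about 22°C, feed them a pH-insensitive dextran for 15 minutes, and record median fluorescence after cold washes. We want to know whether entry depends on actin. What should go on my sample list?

Counting thousands of cells won't separate entry from exit. Each cell's fluorescence is their difference, and latrunculin slows both in this rapidly recycling line, so equal medians at 15 minutes could hide a large entry defect.

I need 1-minute samples too, with total drug exposure held at 30 minutes for both pulses. I'll subtract on-ice backgrounds and compare the treated-to-vehicle ratios. If an early deficit fades, I'll judge entry from the short pulse and check efflux separately by chasing preloaded cells in drug or vehicle.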